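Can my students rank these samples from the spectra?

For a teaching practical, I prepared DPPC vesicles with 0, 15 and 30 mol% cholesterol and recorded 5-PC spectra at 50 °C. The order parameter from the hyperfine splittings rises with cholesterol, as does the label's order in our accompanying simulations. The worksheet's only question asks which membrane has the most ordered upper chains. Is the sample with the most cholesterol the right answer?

Yes, read the spectra in the normal way. The label becomes misleading when you infer how fast its neighbours move: in fluid DPPC simulations, cholesterol roughly doubles its correlation time while hardly altering theirs. Your worksheet asks only about order, and at carbon 5 the label follows the host's order reasonably well. The ranking therefore needs no correction or separate fit of times. Agreement varies between labs, so confirm it with a quick look at the order of the unlabelled chains in your simulations.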